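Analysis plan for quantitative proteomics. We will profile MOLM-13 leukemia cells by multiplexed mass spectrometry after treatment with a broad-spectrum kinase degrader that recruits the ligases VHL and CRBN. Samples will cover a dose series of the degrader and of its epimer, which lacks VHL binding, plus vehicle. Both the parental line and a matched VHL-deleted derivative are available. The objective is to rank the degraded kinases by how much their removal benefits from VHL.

Each kinase will be scored using the unchanged degrader: its half-maximal concentration in VHL-deleted cells divided by that in parental cells.

Epimer contrasts can conceal this benefit. In HEK293 cells, the dual-ligase compound AB3067 loses tens of times its potency against BRD4 upon VHL deletion, while its epimer outperforms it. Because this may or may not extend to kinases, both compounds will be profiled in both lines. An epimer contrast will be admitted only for kinases whose two curves overlay in the deleted line. The ranking will use the unchanged degrader's scores.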